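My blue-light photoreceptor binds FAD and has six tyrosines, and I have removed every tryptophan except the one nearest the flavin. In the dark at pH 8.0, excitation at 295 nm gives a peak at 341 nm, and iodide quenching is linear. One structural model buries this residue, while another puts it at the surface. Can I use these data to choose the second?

You cannot choose yet. Protein tyrosines sometimes ionize at pH 8, and tyrosinate absorbs at 295 nm and emits at 340-345 nm, imitating a partly exposed tryptophan even when quenching is linear. Mutate the last tryptophan and measure that protein at the same concentration, pH and settings. If it barely emits, interpret your data normally. If it emits appreciably, incorporate 7-azatryptophan at the site, excite at 310 nm and read near 380 nm. Confirm a normal photocycle and no band from unlabelled protein, then test your models against that isolated signal.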